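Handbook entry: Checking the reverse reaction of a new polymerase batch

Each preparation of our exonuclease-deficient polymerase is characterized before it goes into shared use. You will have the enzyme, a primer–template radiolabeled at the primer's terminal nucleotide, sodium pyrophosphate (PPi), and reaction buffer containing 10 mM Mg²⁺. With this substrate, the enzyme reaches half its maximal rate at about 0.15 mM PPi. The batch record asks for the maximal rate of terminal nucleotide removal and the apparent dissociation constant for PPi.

1. Choose the concentration range first, because it decides how you mix. When approaching saturation takes more than roughly 5 mM PPi, magnesium pyrophosphate precipitates, so the two must meet only at time zero and sampling must finish within about 30 seconds. This enzyme is half saturated at 0.15 mM. A series from 0.03 to 0.6 mM covers its curve well below that limit, so use the ordinary procedure.

2. Prepare the enzyme–DNA complex with enzyme in excess. This puts essentially all the labeled primer in a complex and lets you observe a single turnover.

3. Make fresh start solutions containing PPi in the usual magnesium buffer. Premixing is fine at these concentrations. Magnesium is also in large excess, so its free concentration changes little across the series.

4. Include the unlabeled dNTP that matches the terminal nucleotide, at about 20 µM final. It prevents reincorporation of released label and further shortening of the primer.

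5. Combine the solutions and quench samples in EDTA over about five half-lives. Let the reaction set the schedule, since there is no precipitation deadline to meet.

6. Separate labeled dNTP from primer, and fit the fraction released to A(1 − exp(−kt)), where A is the amplitude. This gives one rate constant, k, for each concentration. Inspect the residuals to confirm that one exponential is enough.

7. Fit the rates to k = kmax[PPi]/(Kd,app + [PPi]). Use them as measured, because nearly constant free magnesium leaves nothing to correct.

8. Enter kmax and Kd,app in the batch record with the temperature and buffer. Label them as apparent, because translocation and other steps contribute to their values. Apparent constants obtained under matching conditions are all that a batch check requires.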